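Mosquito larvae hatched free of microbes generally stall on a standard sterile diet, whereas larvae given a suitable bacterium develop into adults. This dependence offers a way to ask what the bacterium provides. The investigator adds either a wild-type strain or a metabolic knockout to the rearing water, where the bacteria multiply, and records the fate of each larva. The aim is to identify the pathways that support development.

The decisive choice is the starting density. Larvae digest bacteria, so an inoculum of 10⁸ CFU/mL brings nutrients from the culture medium. This is probably why it can completely conceal a substantial defect.

Screen every strain from about 10³ CFU/mL, using washed cells and equal food rations, and plate to verify the dose. Nearly all bacterial biomass must then be built from the larval diet. Keep 10⁸ as a rescue comparison, since normal development at that dose alone cannot show that a pathway is dispensable.

Address weak growth by counting CFU in water over time and in washed larvae, including fourth instars. Compare adulthood using a binomial mixed model with random effects for experiment and shared flask. Fewer adults despite normal counts suggests a metabolic contribution, to be confirmed by complementation. Fewer adults with low counts calls for intermediate doses.

Evidence is limited and no optimal density is established. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ beside axenic controls, and adopt the lowest reliable dose.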